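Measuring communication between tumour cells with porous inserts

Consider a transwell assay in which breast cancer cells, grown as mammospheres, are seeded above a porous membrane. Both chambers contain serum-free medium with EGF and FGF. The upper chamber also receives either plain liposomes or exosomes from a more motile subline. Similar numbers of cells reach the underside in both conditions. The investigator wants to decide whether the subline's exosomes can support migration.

Calling these exosomes inactive could be a false negative. The recipients make exosomes themselves and are bathed in growth factors, so extra vesicles may have little to add. A better first experiment lowers the recipients' supply and then replaces it.

Titrate GW4869, an inhibitor of exosome biogenesis, starting around 10–20 µM. Choose a dose that reduces vesicle release per cell while preserving viability throughout the assay. Without such a dose, the design is uninformative.

Pretreat recipients with inhibitor or matched DMSO, and maintain that treatment in four sets of inserts: vehicle with liposomes (A), vehicle with exosomes (B), inhibitor with liposomes (C), and inhibitor with exosomes (D). Begin with 10 µg/mL of exosomal protein from untreated donors.

Count the cells that cross. The primary comparison is rescue, D − C. Test (D − C) − (B − A) across independent experiments to see whether suppression exposed a response.

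Rescue shows that donor exosomes support migration when the recipients' supply is low, without showing that they accelerate untreated cells. Evidence for this approach is narrow and saturation is unproven, so check it with RAB27A knockdown.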